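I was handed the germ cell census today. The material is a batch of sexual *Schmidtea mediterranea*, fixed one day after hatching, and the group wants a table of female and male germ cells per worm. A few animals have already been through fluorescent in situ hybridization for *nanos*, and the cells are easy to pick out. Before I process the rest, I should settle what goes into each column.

Only about two in five *nanos* cells in a new hatchling's anteroventral region also express *piwi-1*, and the remainder are probably somatic. My female column would therefore run roughly 2.5-fold high, while the dorsolateral male column would be fine. I need both probes in separate channels, with DAPI. I'll enter only nuclei ringed by both signals within one optical slice, listing *nanos*-only cells apart once neighboring neoblasts show that *piwi-1* detection worked. Could *klf4l* do the job instead? No, it would cost me almost half the true female cells.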